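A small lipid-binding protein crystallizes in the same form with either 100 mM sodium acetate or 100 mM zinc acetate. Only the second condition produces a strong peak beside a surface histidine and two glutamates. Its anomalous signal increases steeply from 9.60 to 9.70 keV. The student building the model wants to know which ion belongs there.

A site's anomalous signal follows A ≈ Σ q f″, and each metal's occupancy q depends on its affinity times its free concentration. A trace contaminant can therefore dominate only by binding far more tightly than the added metal, as zinc can when manganese is added. Here the added metal is zinc itself, at 100 mm concentration, so both affinity and abundance favor it. The jump across its edge, ΔA ≈ 3.4q(Zn), locates it at the site. Model zinc and refine normally, without collecting at further edges.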